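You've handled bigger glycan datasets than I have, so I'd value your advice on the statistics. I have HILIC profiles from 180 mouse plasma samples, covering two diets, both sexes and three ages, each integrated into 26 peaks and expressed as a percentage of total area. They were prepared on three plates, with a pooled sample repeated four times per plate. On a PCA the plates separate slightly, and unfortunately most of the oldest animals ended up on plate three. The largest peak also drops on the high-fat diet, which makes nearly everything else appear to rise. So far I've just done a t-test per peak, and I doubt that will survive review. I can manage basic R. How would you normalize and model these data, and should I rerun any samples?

I'd model log-ratios and do a partial rerun, because statistics can't cleanly separate age from plate here.

1. Re-prepare about 30 samples from plasma on one plate, spanning all ages and original plates, balanced for diet and sex, plus four pools.
2. Replace zeros with small values and apply a centered log-ratio transform, which reduces the largest peak's distortion. Confirm findings using ratios between related peaks.
3. Flag peaks whose pool CV exceeds about 20%.
4. Using lmerTest, fit each peak as `clr ~ diet * age + sex + plate + (1|mouse)`, including the reruns, with age as a factor. Add a random cage effect if mice shared cages. Skip ComBat, which can distort confounded effects.
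5. Report effect sizes and confidence intervals, with Benjamini-Hochberg correction across peaks.

If rerunning is impossible, check age effects within plates and report the confounding.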